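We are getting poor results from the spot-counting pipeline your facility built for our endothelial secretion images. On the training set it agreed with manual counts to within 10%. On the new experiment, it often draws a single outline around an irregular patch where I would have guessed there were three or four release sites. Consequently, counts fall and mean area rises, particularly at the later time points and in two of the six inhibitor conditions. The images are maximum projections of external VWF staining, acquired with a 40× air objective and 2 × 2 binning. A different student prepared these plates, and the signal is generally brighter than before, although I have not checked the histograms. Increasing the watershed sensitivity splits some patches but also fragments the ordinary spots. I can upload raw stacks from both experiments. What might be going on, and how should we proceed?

My best bet is that the brighter signal is merging neighbouring sites, either through saturation, which flattens the peaks the watershed needs, or because a fixed threshold now includes their halos. Check the raw histograms for a pile-up at the maximum value. If they are unclipped, try background subtraction and a threshold scaled to image brightness, seeding the watershed from lightly smoothed local maxima. Clipped images need reacquiring at lower exposure.

Next is resolution. Binning at 40× typically gives pixels of about 0.3 µm, too coarse for crowded sites. Inspect individual planes, then reimage a few patches unbinned with a 60× oil objective, if the plates allow.

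The patches could also be real, since VWF spreads and accumulates over time, and those two inhibitors might alter its release. Patches that stay continuous in unsaturated, higher-resolution images would support that. Ask whether the VWF antibody was present during stimulation. It traps VWF and, combined with an inhibitor that slows release, can make granules fuse into already-fused ones, even while vehicle controls look normal. If it was, repeat those two inhibitors and vehicle, comparing antibody added during stimulation with antibody added only after fixation.

Please upload both sets of stacks, including controls, late time points and those two inhibitors, with acquisition settings and both students' staining protocols. Leave the watershed sensitivity at its original value for now. We should validate any revision against blinded manual counts from both experiments.

Where sites remain inseparable, report total VWF area per cell, plus integrated intensity if unsaturated, normalised to each plate's controls. Until then, don't interpret the lower counts as reduced secretion.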